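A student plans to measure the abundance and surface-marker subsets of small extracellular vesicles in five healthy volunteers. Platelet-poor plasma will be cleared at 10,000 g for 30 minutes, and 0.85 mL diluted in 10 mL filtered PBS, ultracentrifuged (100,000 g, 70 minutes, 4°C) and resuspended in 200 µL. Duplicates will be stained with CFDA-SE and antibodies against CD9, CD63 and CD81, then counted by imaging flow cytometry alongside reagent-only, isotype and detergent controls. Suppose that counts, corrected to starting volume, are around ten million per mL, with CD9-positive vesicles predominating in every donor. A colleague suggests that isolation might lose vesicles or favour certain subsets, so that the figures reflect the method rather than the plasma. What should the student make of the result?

The colleague is right about abundance. Ten million per mL describes the vesicles recovered and detected, and is probably well below the plasma concentration. The predominance of CD9 is more likely to hold, although the exact subset proportions remain provisional.

A single 70-minute spin pellets small vesicles incompletely. Diluting the plasma helps by reducing viscosity, but some vesicles still remain in the supernatant, stick to the tube or form clumps that count as one event. The loss can easily be severalfold, and correcting to starting volume does not restore it. Dim vesicles that fall below the detection threshold lower the count further. The reagent-only, isotype and detergent controls help establish that the counted events are vesicles, but say nothing about those that went missing.

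Pelleting also favours larger, denser vesicles, so it can shift marker proportions. To create the CD9 predominance, however, it would have to recover that subset much better than the others. A wide lead is unlikely to arise this way, and CD9 is expected to be common because platelets and megakaryocytes supply many plasma vesicles. Agreement among five donors does not settle the matter, since all share the same method.

The student should report recovered, detectable vesicles, predominantly CD9-positive. Staining diluted, cleared plasma alongside the pellet and supernatant from the same donors would show how much is lost and whether the proportions change.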